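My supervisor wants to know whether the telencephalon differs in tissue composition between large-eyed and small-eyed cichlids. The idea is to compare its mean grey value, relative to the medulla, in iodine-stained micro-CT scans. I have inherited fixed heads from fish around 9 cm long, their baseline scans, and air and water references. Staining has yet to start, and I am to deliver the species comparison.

A quick analysis could report a darker telencephalon in the large-eyed species when the eyes themselves caused the difference. Iodine-laden lenses harden the beam and can depress readings nearby. Dividing by the distant medulla will not cancel a local error, and neither will air and water calibration.

I will take both lenses out of every fish before it meets iodine. That means a small limbal incision in a moist head, snipping the lens ligament and muscle, and lifting gently so that the eye cup stays put. Braincases can be left shut. Each head then gets 50 mL of stirred 1% iodine with 2% potassium iodide (w/v) in water, fresh daily, for a provisional four days at room temperature.

I have no figure for this bias, and the evidence is slim. Staining a spare head with its lenses, then scanning it before and after their removal, would let me check.

Even clean images will not prove a difference in composition, because the front of a brain can overstain while the back lags. My report must say so.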